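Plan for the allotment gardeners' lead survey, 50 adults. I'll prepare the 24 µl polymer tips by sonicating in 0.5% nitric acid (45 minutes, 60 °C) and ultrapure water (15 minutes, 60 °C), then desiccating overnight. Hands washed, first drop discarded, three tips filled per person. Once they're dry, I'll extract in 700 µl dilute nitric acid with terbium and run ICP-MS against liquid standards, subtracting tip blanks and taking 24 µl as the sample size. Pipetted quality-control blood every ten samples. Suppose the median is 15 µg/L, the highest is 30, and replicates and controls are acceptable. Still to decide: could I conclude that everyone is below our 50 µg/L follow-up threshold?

The calculated concentration scales with the volume each tip really holds. Could the hot acid wash change that? The pipetted controls wouldn't tell me, since their volume doesn't depend on uptake, so I need to consider how large the error would have to be.

For a reading of 30 µg/L to conceal a true 50, the tip must have taken up only 60% of its nominal volume, about 14 µl instead of 24. An hour at 60 °C in dilute acid and water might shift uptake by a few percent, but a 40% loss is implausible in tips that still wick normally, fill visibly and give agreeing triplicates. Even a generous 15% shortfall would only move the highest result to about 35 µg/L and the median to about 18. Extra uptake, or traces of soil left on a finger, would make the readings too high, which cannot hide an exceedance.

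Yes, I could conclude that all 50 gardeners were below the 50 µg/L follow-up threshold when sampled, with a comfortable margin.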